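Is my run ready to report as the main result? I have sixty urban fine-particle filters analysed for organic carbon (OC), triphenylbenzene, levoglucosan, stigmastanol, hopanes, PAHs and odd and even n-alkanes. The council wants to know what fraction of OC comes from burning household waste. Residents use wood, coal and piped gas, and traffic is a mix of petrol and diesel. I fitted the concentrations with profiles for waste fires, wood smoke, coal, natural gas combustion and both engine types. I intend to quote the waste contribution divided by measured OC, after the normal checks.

Yes, use that run as your base case and quote the fraction as planned. Waste estimates from this marker set can be inflated when gas is burned locally but left out of the model. Gas adds little OC yet can carry plenty of PAHs, which other sources must then explain, and triphenylbenzene is only one weighted constraint against the shift. Your list already contains natural gas, so those PAHs have somewhere to go and nothing needs repairing.

The normal checks are as follows.

1. Compare each measured marker with its fitted value, Σ_j F_ij S_j, in which F is the marker-to-OC ratio and S is the OC from each source. Record R² and χ² too. Look especially for overpredicted triphenylbenzene, a hint that waste is standing in for something else.
2. Open the modified pseudo-inverse normalized matrix and note which species drive the waste term. It is no surprise if benzo[ghi]perylene or the C30 and C32 alkanes matter.
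3. Review the collinearity diagnostics, and disclose any sources that cannot be told apart.
4. As a sensitivity case, remove gas while changing nothing else, and compare all the contributions. Your present run remains the base, because it matches the fuels in use. Similar fit statistics or a smaller unexplained remainder would be no reason to switch.
5. Try alternative waste and wood profiles singly. Include a smoldering waste profile, and consult your stigmastanol data before deciding whether dung belongs in the biomass profile. These choices can move the answers substantially.
6. If you have metals data, plot log triphenylbenzene against log fine-particle antimony. A moderate correlation is all you should expect, and it gives only qualitative support.

Then give the council 100 × S_waste/OC_measured as a percentage, together with its sensitivity range. A good fit does not prove accuracy, so the range belongs beside the headline number.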